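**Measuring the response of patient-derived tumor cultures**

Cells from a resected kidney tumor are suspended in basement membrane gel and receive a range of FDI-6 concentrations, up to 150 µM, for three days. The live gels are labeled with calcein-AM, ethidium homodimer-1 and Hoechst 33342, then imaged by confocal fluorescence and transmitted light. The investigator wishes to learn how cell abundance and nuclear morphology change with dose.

In this experiment, having a visible nucleus is itself an outcome. At high concentrations, FDI-6 can abolish nuclear staining in a large share of cells, perhaps half, while most still exclude ethidium. An analysis that begins with nuclei discards these cells unnoticed.

Begin instead by segmenting the calcein-filled cytoplasm, accepting irregular shapes. Include ethidium-positive cells, flag bodies found only by transmitted light, and tabulate unresolved colonies by number and size. Next, segment DNA on its own, using thresholds from background and vehicle cells at the same depth. Allocate every piece to its surrounding body and record fragment count and total nuclear size. A body without signal stays in the table, with its nuclear measurements missing.

Each gel yields a cell total, a fragmented fraction, and the fraction f of all cells lacking a detectable nucleus. Morphology applies only to the fraction 1 − f and must be shown with f.

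Evidence for the effect's size is limited, and quenching or altered dye transport could explain the missing signal. Verify counts by blinded inspection, and apply a second DNA dye after fixation.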